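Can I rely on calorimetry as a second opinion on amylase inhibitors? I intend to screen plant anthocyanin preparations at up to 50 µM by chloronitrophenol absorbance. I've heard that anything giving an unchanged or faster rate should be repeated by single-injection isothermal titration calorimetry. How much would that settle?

Most people subtract a blank and trust the absorbance, but that discards black carrot preparations that inhibit calorimetrically at 100 µM. Other plants could be affected too. Reports from different labs conflict, so compare product calibrations with and without your material.

Calorimetry is independent of color. After one enzyme injection, lower initial power and a longer reaction than the control demonstrate inhibition at the dose tested. That supplies no inhibition constant and doesn't establish activity at your lower screening dose. Repeat your apparent negatives at a verified 100 µM, beside equimolar cyanidin-3-glucoside, and retain those that inhibit.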